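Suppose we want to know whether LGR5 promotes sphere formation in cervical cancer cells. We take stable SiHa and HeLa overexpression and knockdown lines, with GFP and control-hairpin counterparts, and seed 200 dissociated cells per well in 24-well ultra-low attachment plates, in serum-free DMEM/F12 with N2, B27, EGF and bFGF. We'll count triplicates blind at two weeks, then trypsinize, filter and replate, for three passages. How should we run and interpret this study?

A sphere indicates self-renewal only if it grew from one cell, so aggregation deserves consideration, particularly since LGR5 could alter adhesion. However, 200 cells in 0.5–1 mL is only 0.2–0.4 cells per microlitre, or roughly one per square millimetre of well floor. Occasional mergers will occur, but a clump of a few cells must still proliferate extensively to be scored. Aggregation is unlikely to generate a substantial difference at this density, provided the suspension starts as single cells and the plates are not swirled.

Serial passage could also mislead if whole wells were replated, because lines with larger spheres would contribute more cells and then form more spheres. Reseeding a fixed viable cell number removes that carryover.

The study can therefore proceed as planned. Confirm LGR5 expression in each line, check for single cells after seeding, fill the outer wells with buffer, and replenish growth factors gently every few days. At two weeks, count compact spheres above a preset diameter, such as 75 µm, and record their sizes. Trypsinize, neutralize without serum, filter at 40 µm and reseed 200 viable cells per well. Express efficiency as spheres per cell seeded, comparing overexpression with GFP and knockdown with control hairpin at every passage. Higher efficiency with overexpression and lower efficiency with knockdown, sustained over three passages in both backgrounds, would show that LGR5 promotes sphere formation and support a role in self-renewal in vitro. Larger spheres at unchanged frequency would instead suggest faster growth, while claims about tumour initiation would require limiting-dilution transplantation.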